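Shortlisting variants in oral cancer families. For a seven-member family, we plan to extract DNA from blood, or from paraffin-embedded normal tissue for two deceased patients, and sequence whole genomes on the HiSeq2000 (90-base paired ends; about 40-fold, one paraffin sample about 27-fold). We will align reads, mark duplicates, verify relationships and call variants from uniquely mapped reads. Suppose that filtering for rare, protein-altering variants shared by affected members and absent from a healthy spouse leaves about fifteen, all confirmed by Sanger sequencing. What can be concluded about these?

The obvious reading is that these fifteen or so are real, rare, protein-altering variants carried by the affected relatives, making them candidates for the family's susceptibility to oral cancer. Sanger confirmation establishes that they are present, and sharing with relatives sampled from blood rules out fixation damage as their source.

Thin coverage could weaken the list, because a variant must be found in every affected member and a missed call in one would discard it. That would matter if much of the coding sequence had only a handful of reads. At 27-fold, however, a heterozygous site has about 13 or 14 reads supporting each allele, and even at 15-fold the chance of seeing fewer than three variant reads is roughly 0.4%. Paraffin DNA gives less even coverage than blood, and some GC-rich or repetitive stretches will be poorly read, but depth would have to fall to about a third of the average before losses became common. Nothing here suggests that across a substantial part of the coding sequence, and the other genomes have more margin still. Any such gaps would also omit candidates without making the confirmed ones false. These depths are adequate for calling inherited small variants, and the usual table of callable coding bases will document this.

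The straightforward reading therefore holds, and we will have a sound shortlist of about fifteen candidates. Close relatives share long chromosome segments, so most or all may be shared simply through descent, and absence from one spouse adds little evidence of causation. We will rank them by predicted effect and gene function, then look for segregation in further relatives, recurrence in other families and loss of the normal allele in tumours. They can be reported as confirmed variants shared by the affected members, with none yet established as the cause.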